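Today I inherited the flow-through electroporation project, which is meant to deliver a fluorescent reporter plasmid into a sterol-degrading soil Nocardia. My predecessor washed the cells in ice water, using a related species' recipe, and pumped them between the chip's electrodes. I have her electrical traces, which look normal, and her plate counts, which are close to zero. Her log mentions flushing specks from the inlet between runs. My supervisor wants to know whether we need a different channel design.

Transformant counts reflect the state of the suspension as well as the pulse. Cells packed into clumps probably see less DNA and an uneven field, in a channel just as in a cuvette. Cold washing can clump Nocardia, so those specks send me to the preparation before any redesign.

I will add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80, shaking at 30 °C and 200 rpm to an OD600 near 1.2. Without icing it, I will spin it in two halves at 2,400 × g for 10 minutes at 15 °C.

The decisive step is to wash one half at room temperature and the other cold. Each gets three deionized water washes and one 10% glycerol wash at the same speed and duration. About 25 mL per half seems reasonable. I will watch every resuspension, take each pellet up in 0.375 mL of 10% glycerol, compare them microscopically, and match densities. Both then get equal chilling and immediate use, since freezing is unvalidated.

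As a benchmark, I will pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Recovery takes two hours at 30 °C in 400 µL of brain heart infusion, followed by three to five days on 50 µg/mL apramycin for our marker. Both preparations will also go through the chip at unchanged settings.

Efficiency is colonies / (µg DNA × fraction plated). Survival counts could mislead me because each clump grows as one colony. I need clean no-DNA plates and PCR confirmation, retesting resistant colonies that initially come up negative.

I expect modest yields. The temperature advice comes from one strain, its mechanism is unproven, and these settings are merely workable. I will repeat with independent cultures before judging the chip.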